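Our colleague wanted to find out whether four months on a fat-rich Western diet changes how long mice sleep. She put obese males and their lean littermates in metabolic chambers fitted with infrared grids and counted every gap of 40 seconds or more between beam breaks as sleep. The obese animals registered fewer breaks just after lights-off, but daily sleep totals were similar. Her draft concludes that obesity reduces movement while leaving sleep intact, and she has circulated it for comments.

Most people would first rescore at 20, 30 and 50 seconds and trust the result if it held. That offers no reassurance, because all these cutoffs, like 40 seconds, can miss the additional sleep that EEG detects in obese mice, roughly one to two hours a day. Wider bodies might trip beams with smaller movements, although that explanation is untested.

She should remove the claim that sleep is intact. Her data support a comparison of counts per mouse, split into light and dark phases and two-hour intervals. Suitable wording would be: "Obese mice showed less locomotor activity early in the dark phase. These recordings cannot determine whether sleep differed." Nor should she read lower counts as extra sleep, since diet can affect the two separately.

A conclusion about sleep requires EEG/EMG from both groups, under housing that preserves their weight gain. To justify any substitute, she would need simultaneous EEG, subtracting EEG sleep from the substitute's estimate for every animal and phase. The obese-minus-lean difference in mean error must be well below the expected effect.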